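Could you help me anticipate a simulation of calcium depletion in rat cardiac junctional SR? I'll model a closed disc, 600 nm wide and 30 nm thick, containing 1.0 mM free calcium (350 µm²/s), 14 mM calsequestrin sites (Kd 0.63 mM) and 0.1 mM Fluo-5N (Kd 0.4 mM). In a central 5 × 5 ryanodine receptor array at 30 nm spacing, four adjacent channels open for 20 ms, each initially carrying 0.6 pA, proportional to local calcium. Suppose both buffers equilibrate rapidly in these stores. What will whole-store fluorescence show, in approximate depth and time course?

The disc holds about 8.5 × 10⁻¹⁸ L at 9.7 mM total calcium, or roughly 49,000 ions. The initial 2.4 pA removes about 7,500 ions per millisecond, slowing as free calcium falls. A well-mixed calculation leaves roughly 0.08 mM free at 20 ms.

Could clustering the open channels choke the outflow? Radial diffusion puts calcium at four adjacent pores roughly a quarter below the store average, leaving about 0.12 mM free at closure. Spreading them to the array's corners would leave about 0.10 mM. That shifts final fluorescence by only about five percent of baseline, so placement changes neither the overall depth nor the shape much.

Fluo-5N starts 71% occupied and ends about 23% occupied. Neglecting calcium-free dye fluorescence, expect a smooth, gradually slowing decline, with F/F₀ roughly 0.75 at 5 ms, 0.55 at 10 ms and 0.3 to 0.35 at 20 ms. The signal therefore falls by about two-thirds, understating the nearly 90% loss of free calcium, and then stays flat because the closed disc cannot refill.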